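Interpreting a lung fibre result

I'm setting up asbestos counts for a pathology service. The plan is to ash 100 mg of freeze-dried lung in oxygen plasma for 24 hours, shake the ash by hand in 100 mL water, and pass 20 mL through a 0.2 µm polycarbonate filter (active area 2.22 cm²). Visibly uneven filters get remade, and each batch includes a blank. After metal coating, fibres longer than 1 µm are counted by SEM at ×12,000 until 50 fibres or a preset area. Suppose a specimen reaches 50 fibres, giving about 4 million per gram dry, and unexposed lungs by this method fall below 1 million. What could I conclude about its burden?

You could conclude that the sampled lung has a clearly raised burden, about 4 million fibres per gram dry and roughly four times the upper limit for your unexposed lungs. This assumes that the batch blank is low and that you are counting fibres identified as asbestos by the same criteria as in the reference lungs.

A count of 50 has a relative standard deviation of about 14%, giving a 95% interval of roughly 3 to 5.3 million per gram from counting alone.

Ashing, hand mixing, taking an aliquot and viewing a small part of the filter will add scatter, so the question is whether they could make a background lung read four times too high. Your aliquot represents 20 mg of tissue, or about 80,000 fibres at this result, so chance variation in the number transferred is negligible. Uneven dispersion matters more, but you filter a fifth of the whole suspension and remake visibly patchy filters. With fields spread across the filter in the usual way, a fourfold excess would require severe clumping, which should be evident during counting. As a rough illustration, adding 25% preparation variability gives about 29% overall and an interval of roughly 2.3 to 7 million. That remains well above background. Any loss of fibres during handling would push the result down, and your reference lungs went through the same process.

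The extra scatter would matter for a result near 1 million, or for distinguishing 4 million from 5 million, but it does not change this interpretation.

I would report: "Approximately 4 million asbestos fibres longer than 1 µm per gram of dry lung (50 fibres counted; 95% counting interval approximately 3–5 million), above this laboratory's unexposed range." Add the fibre types found. The result supports above-background exposure, while attribution of any disease also rests on the histology and exposure history.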